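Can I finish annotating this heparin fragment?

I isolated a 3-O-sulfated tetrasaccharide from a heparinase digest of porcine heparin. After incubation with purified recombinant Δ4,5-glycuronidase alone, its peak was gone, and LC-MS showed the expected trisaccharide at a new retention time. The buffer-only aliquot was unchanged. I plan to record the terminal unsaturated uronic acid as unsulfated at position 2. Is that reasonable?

Yes, record it as having a free 2-OH. The difficulty with this enzyme arises when a 3-O-sulfated tetrasaccharide survives treatment. Such fragments often resist even without a terminal 2-O-sulfate, so a survivor needs testing with Δ4,5 2-O-sulfatase before it can be assigned.

Yours was cleaved, and you identified the product. A 2-O-sulfate would have blocked that reaction, while your unchanged control rules out spontaneous breakdown. The usual interpretation therefore holds. Cite the conversion to trisaccharide as your evidence, keeping the claim to the terminal residue.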